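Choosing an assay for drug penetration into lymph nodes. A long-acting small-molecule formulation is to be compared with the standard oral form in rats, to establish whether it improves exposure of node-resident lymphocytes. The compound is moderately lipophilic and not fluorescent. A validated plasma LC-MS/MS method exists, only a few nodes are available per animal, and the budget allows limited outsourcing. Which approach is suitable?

Use LC-MS/MS on isolated node lymphocytes, adapting your plasma method. Whole-node homogenate alone can mistake trapped formulation for cellular exposure.

- At several times, including trough, collect plasma, blood mononuclear cells and matching nodes, keeping injection-draining and distant nodes separate.
- Homogenize one weighed node for total drug, and dissociate the rest, aiming for a few million counted cells.
- Work cold and spin quickly through silicone oil, because lipophilic drugs leak out during washing. Spike formulation into blank tissue to check particle carryover.
- Use matrix-matched standards, ideally with an isotope-labeled internal standard, and compare cellular AUC, trough and cell-to-plasma ratios.

If cell yields are inadequate, fall back on homogenate and report it as tissue exposure. Outsource MALDI imaging of a few frozen nodes only if regional distribution matters, as it is less sensitive and less quantitative.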